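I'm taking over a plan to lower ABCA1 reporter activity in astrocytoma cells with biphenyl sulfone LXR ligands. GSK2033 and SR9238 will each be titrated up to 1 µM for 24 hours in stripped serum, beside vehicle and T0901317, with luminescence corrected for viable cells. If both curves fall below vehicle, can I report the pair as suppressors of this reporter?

Cell loss could mimic suppression, but the viability correction deals with that.

Grouping chemical cousins gives me pause, since they can act in opposite directions, probably through different coregulators. BE1218, from this very family, seems to partially activate the reporter despite its inverse agonist label. To be caught that way, though, I'd have to assign a direction without measuring it.

Here each compound has its own curve against vehicle, in the intended cells, and these are the conditions in which both are known to suppress. The ordinary reading stands. I'll run the plan unchanged, scale vehicle to zero and the T0901317 maximum to 100, and report two negative curves as two suppressors of this reporter.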